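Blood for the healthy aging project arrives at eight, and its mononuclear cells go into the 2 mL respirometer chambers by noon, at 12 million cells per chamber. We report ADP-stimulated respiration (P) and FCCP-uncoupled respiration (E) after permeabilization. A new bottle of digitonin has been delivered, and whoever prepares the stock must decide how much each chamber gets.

1. Use a succinate and ADP titration only to find a ceiling. Its curve has two phases, and its highest point marks a dose that drives E under P.
2. Prepare healthy control cells on the normal morning schedule, since stored cells become more sensitive to digitonin.
3. Assign separate chambers 24, 36, 48, 60 and 72 µg, staying beneath that ceiling. These span 2–6 µg/million cells, a provisional range that each bottle needs checking against.
4. Add pyruvate and malate alongside the digitonin, and allow 15 minutes for permeabilization. Read P after ADP, glutamate and succinate.
5. Read E using small FCCP steps and no oligomycin, so that neither reagent mimics detergent overdose. Correct both readings by subtracting the rate left after rotenone and antimycin A.
6. Label the stock with the amount at which E and P match best while both remain high. This is the deciding check, because healthy cells should give similar values. Underdosing shuts ADP out and understates P, whereas overdosing costs you E first and P afterward.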